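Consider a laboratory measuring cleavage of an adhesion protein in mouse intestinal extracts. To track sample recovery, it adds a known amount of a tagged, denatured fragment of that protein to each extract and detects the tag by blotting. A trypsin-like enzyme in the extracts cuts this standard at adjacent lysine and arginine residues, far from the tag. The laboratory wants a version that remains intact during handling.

Replace both basic residues with uncharged ones, then confirm that the standard survives incubation in extract and remains detectable. Restraint matters when a knock-in animal must live with the altered protein. There, a second substitution can cause a null-like phenotype, so one changes only the arginine before the cut and compares the animals with substrate and protease knockouts. This standard is denatured and added after the tissue is collected. It has no biological function to lose, and removing both potential cutting positions is the sensible choice.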